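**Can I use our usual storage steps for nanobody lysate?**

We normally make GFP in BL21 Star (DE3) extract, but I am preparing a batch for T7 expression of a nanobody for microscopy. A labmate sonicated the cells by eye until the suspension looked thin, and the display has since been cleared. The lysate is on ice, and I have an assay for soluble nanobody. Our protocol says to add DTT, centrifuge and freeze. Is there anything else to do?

**Best answer**

Split the batch before freezing, because you don't know how much energy went in. Your protocol works for properly sonicated BL21 Star. At around double the optimal energy, however, the same strain loses activity, and a warm incubation called run-off helps recover it. Appearance won't reliably tell you which case you have.

Add DTT to 3 mM and clear the whole lot (12,000 × g, 10 minutes, 4°C). Flash-freeze half the supernatant. Leave the rest at 37°C for an hour, clear it once more, and freeze that too.

Express the nanobody itself in three reactions per half, allowing 20 hours at 30°C. Divide the incubated half's soluble yield by the other's, and favor the incubated extract if the ratio is convincingly above one. This rescue has not been widely tested, so trust your own comparison.

Next time, record joules per milliliter. About 540 is optimal and 1,070 excessive for 1 ml portions on ice, with 1.3 ml of buffer per gram and a 3 mm tip at 50%, pulsed 10 seconds on and 10 off. Other setups need calibrating.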